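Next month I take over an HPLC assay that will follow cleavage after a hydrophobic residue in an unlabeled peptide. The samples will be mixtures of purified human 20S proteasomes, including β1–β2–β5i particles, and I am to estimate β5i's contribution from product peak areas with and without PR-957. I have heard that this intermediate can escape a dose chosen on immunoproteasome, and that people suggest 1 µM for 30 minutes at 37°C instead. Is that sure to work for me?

No, it is a sensible opening condition that has to earn its place with my peptide. The dose difference itself is solid: purified human β1–β2–β5i needs more PR-957 to lose all its chymotrypsin-like activity than immunoproteasome or β1i–β2–β5i. Reading the product by HPLC does nothing to remove that difference, and I could end up assigning the intermediate's product to standard proteasome.

Whether more inhibitor helps depends on what makes the leftover product. It might be a β5i site that behaves differently in a β1-containing particle, or it might be a different subunit. With oxidized calmodulin, 1 µM inhibits this intermediate only partly and 10 µM does little more, most likely because another subunit shares the work. High doses also inhibit standard β5, which limits how far I can go.

Here is my order of work.

1. I'll obtain pure β1–β2–β5i, if necessary from standard-proteasome cells overexpressing β5i, and check for complete loss of β5 by mass spectrometry.
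2. I'll titrate PR-957 on it, on immunoproteasome, on standard proteasome and on a defined standard/intermediate mixture. The range will cover the immunoproteasome dose and the suggested 1 µM, with 30 minutes of pre-incubation at 37°C. I'll stop digests while product formation is still linear.
3. I'll repeat the intermediate series with a β1 inhibitor present.
4. I'll digest with each mixture component alone. The intermediate's expected share is its product peak area divided by the sum of both areas. At a suitable dose, 1 − (treated area / vehicle area) for the mixture should match that share.

Any later protein substrate will get its own check. For this peptide, I'll keep the immunoproteasome dose if it blocks the intermediate, or else take the lowest higher dose that does so, spares standard proteasome and passes the mixture test. If none qualifies, or the leftover peak disappears with the β1 inhibitor, I'll measure β5i with an activity probe.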